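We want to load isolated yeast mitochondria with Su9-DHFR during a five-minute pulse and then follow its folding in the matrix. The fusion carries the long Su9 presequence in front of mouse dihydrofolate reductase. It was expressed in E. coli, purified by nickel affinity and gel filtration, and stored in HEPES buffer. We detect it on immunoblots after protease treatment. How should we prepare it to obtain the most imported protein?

Start from what produces the band. A molecule must remain soluble, engage the translocase and unfold before the pulse ends. As a rough model,

imported amount = amount added × fraction soluble × probability of engagement × probability of unfolding in time.

Urea raises the last term. It can lower the middle two when a precursor with a strong presequence, such as Su9 or Oxa1, comes from reticulocyte lysate, probably because precipitation and denaturation strip off bound targeting factors. Such precursors are best added in their lysate.

This protein, however, was purified from bacteria. It has no lysate factors to lose, so the gain from unfolding remains and ordinary urea denaturation is the sensible choice.

1. Precipitate the protein with ammonium sulfate and dissolve the pellet in 8 M urea, 10 mM DTT and 20 mM HEPES-KOH, pH 7.4.
2. Warm 50 µg of mitochondria per sample for ten minutes at 30°C in import buffer with 2 mM ATP and 2 mM NADH.
3. Dilute the precursor fiftyfold straight into this suspension and mix at once. An intermediate dilution would give it time to refold or aggregate.
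4. After five minutes, dilute tenfold into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.
5. Treat with 100 µg/ml proteinase K for 30 minutes on ice, stop with PMSF, and reisolate the mitochondria.
6. Process a reaction without membrane potential alongside, since folded DHFR can survive protease without being imported.
7. Blot the samples beside known amounts of precursor, within the linear range of detection.

Efficiency is the protected mature signal, less that of the control, divided by the input signal. An antibody against DHFR needs no methionine correction. Raise the precursor dose until the protected signal levels off, keeping the final urea constant, and use that dose for the folding experiment.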